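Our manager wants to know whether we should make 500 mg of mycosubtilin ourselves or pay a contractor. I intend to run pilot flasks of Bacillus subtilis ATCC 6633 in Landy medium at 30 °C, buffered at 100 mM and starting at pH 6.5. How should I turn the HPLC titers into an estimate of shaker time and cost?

Run the pilot in 100 mM MOPS (20.9 g/L free acid) at pH 6.5, because your estimate depends heavily on that choice. MES, the natural pick by pKa, suppresses production even under steady pH. It gives roughly a sixth of the titer and would inflate your required volume about sixfold.

Calculate liters needed as 500 divided by the product of harvest titer in mg/L and fractional purification recovery. Divide by shaker capacity, round up to whole runs, and add purification costs. Compare the contractor's quote with that MOPS-based figure and take the cheaper route.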